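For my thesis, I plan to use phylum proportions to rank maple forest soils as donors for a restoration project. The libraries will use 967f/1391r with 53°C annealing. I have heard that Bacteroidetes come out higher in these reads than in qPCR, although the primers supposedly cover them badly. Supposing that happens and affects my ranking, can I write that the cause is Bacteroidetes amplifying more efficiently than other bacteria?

No. Under those conditions their read share does exceed their qPCR share despite poor predicted coverage, and you can state that outright. Superior amplification is only a candidate explanation, alongside an overly severe coverage cutoff combined with qPCR missing some of them.

Score the primers by simple mismatch totals too, which can mirror reads better than weighted scores. Compare read shares with group-to-total qPCR ratios from the same extracts, watching both directions. If a disagreement changes your ranking, test both methods on a mock community before naming a donor site.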